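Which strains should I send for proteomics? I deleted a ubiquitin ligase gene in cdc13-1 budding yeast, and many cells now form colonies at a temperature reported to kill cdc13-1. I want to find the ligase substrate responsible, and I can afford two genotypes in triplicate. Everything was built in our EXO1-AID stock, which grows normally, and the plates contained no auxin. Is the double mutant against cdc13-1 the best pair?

Before sending anything, plate the double mutant with untagged EXO1 beside cdc13-1 carrying EXO1-AID alone. Your substrate hunt assumes that the ligase deletion caused the rescue, and these strains test that.

Exo1 resects uncapped telomeres, so having less of it helps cdc13-1 cells. An idle degron can remove roughly nine tenths of a protein, even with no TIR1 present. That figure rests on one protein, so check yours by blotting matched tagged and untagged cultures with anti-Exo1. Anti-tag antibody cannot see the reference. Healthy growth of your stock is no reassurance, and neither is sharing the tag, because the shortage may matter only once telomeres are uncapped.

Then complete the set of wild type, both singles and the double, with and without the tag. In each background, subtract cdc13-1 survival from double-mutant survival, using independent cultures.

If the deletion rescues untagged cells, send the untagged pair. If rescue takes both changes, send the tagged pair and describe a joint effect. If the tag explains everything, postpone the proteomics.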